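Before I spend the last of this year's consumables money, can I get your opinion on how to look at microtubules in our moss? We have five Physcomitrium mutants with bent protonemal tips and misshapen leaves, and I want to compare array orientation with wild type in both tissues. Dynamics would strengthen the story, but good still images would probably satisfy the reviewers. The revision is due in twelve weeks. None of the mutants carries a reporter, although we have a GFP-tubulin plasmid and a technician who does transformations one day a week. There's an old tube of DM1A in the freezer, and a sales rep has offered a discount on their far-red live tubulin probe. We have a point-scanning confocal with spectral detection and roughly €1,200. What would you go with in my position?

I'd go with DM1A immunofluorescence, since stills should satisfy the reviewers and it can cover all six genotypes in time. Stable GFP-tubulin lines could take most of your twelve weeks to select and grow into leafy shoots, even with more technician time. I'd skip the live probe unless the rep offers a free sample, because uptake in walled cells is unreliable, chlorophyll competes in the far red, and taxane-based probes can alter the arrays.

Start fresh cultures of everything now, and test the old antibody on wild type this week. Fix week-old protonemata and young leaves for an hour in 4% formaldehyde in PIPES, EGTA and magnesium buffer, at room temperature because cold depolymerizes microtubules. Attach them to polylysine coverslips, try 5 to 20 minutes in 0.5 to 1% Driselase, then permeabilize with 0.5% Triton and block. Use DM1A at about 1:200 overnight and an Alexa Fluor 488 secondary, collecting at 500 to 550 nm, with a no-primary control. Allow roughly €700 for the secondary, enzyme and sundries, and hold the rest for fresh DM1A.

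Leaves are the main risk because antibodies penetrate them poorly, so detach and nick them with a razor. If only cells near the cuts stain, increase digestion or try freeze shattering. If nothing stains, test the antibody on any available animal cells. Should leaves still fail by week four, move to PEG or Steedman's wax sections.

Meanwhile, have your technician transform wild type and the one or two most informative mutants with GFP-tubulin. That could give you protonemal movies without the revision depending on them. Choose modest expressers that grow like their parents.

For the comparison, aim for 20 to 30 cells per tissue and genotype across three independent cultures, matching leaf age and position. Measure orientation relative to the cell axis with FibrilTool in Fiji, blind to genotype, and put wild type in every staining batch so that poor fixation can't pass for a phenotype.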